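"The band hasn't changed, so the cells resist the drug." That can be quite wrong. Some antibodies recognise a protein with either one phosphate or two. The drug removes one, the double form falls, the single form rises, and the blot adds them together.

Or take mice that must avoid poking for water when a particular tone sounds. Many fleeting visits probably aren't attempts to drink, and counting them makes the animals seem poor at telling tones apart. Whether by cancelling or by diluting, merging unlike things hides a real difference.

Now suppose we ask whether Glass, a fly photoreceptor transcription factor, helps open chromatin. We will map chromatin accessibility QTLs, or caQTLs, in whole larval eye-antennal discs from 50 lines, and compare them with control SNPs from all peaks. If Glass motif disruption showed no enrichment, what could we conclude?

Our peak list merges cell types as the band merges forms. Photoreceptor regions are the informative visits, and motif matches where Glass is absent are the fleeting ones. They pull enrichment toward nothing, so a negative result couldn't rule Glass out.

To answer the question, borrow a single-cell ATAC atlas of the same tissue and stage, and define each cell type's open regions. Test each set separately, taking both the caQTLs and the non-associated controls from inside it, and correct across motifs and sets. If Glass opens chromatin, and enough variants hit its sites, the photoreceptor set should show enrichment, with better motif matches on the more accessible alleles.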